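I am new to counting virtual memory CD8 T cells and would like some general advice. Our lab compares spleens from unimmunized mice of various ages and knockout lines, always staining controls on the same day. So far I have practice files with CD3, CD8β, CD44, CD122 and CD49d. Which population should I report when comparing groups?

Most people report CD44hi CD122hi CD49dlo CD8 cells, which lumps in enough Ly49+ Tregs to skew comparisons. Controls cannot cancel this out. Those Tregs peak at 10–12 months and seemingly do without T-bet, while virtual memory cells keep increasing and depend on it.

Stain Ly49 with clone 14B11, split that gate for each mouse, and report the Ly49− cells as virtual memory, listing the positives separately. The evidence comes from C57BL/6 mice and labs disagree, so confirm that your own Ly49+ fraction is rich in Helios.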